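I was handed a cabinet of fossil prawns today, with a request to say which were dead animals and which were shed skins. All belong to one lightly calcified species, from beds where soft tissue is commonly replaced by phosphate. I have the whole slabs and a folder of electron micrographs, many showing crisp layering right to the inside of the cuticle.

What would actually separate them? Lobster reasoning says moulting resorbs the inner layers, but a prawn's shed skin can retain them all. Those micrographs cannot justify even "probable carcass". The evidence is limited, so I can compare them after sorting independently.

First I need to establish that muscle routinely survives in comparable specimens. Then anything with muscle is a carcass. I will check well-exposed, empty-looking bodies against emission spectra of known muscle and cuticle, and call those without muscle moults. Selective carapace loss under calm, rapid burial strengthens that call. Everything else stays indeterminate.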